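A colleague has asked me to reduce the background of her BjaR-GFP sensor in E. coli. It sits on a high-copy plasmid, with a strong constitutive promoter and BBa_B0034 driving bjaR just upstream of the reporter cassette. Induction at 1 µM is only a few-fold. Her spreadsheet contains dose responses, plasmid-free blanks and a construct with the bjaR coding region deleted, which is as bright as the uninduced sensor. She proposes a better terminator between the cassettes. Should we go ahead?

With this much BjaR expression, I would consider whether surplus activator is switching on the reporter without ligand. When that happens, deleting the activator removes the background, and cutting its translation about a hundredfold can greatly improve contrast. Her deletion is just as bright as the intact uninduced sensor, though. The leak does not need BjaR, so weakening its ribosome-binding site would leave the source untouched.

Her ordinary fix is the right next step. Transcription from the strong upstream promoter could be continuing into GFP. I'll insert a strong double terminator between the cassettes in both the sensor and the deletion construct, leaving the ribosome-binding sites alone.

Then I'll measure fluorescence per OD, corrected against plasmid-free cells. A drop in the deletion construct's signal would point to readthrough. If nothing changes, I'll work on the reporter promoter's own basal activity. Once the background is down, I'll repeat the dose response to check that output at 1 µM holds up and that the baseline is still measurable before quoting a ratio.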